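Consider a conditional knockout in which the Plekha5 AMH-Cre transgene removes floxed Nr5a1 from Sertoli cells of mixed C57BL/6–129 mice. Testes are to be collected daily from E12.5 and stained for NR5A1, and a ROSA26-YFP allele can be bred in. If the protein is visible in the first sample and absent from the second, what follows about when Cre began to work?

Protein staining records what remains, whereas YFP records past Cre activity. Visible protein therefore cannot prove Cre inactive. In these mice, essentially all Sertoli cells show YFP by E12.5, earlier than expected, while NR5A1 persists then and is undetectable at E13.5.

Since labs' results differ, immunostain your own Cre-positive reporter testes with wild-type Nr5a1 at E12.5 and E14.5. Any Sertoli labeling at E12.5 puts onset no later than that, so try earlier stages, seeking a negative one, if you need the date. Time protein loss separately, and assume Cre is active at E12.5 until shown otherwise.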